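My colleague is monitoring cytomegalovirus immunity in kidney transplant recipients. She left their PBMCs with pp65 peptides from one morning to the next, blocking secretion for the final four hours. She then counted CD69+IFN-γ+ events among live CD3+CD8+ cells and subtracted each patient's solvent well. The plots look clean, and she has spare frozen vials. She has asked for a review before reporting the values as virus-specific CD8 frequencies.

These cells spent about twenty hours together before secretion was blocked. That gives IFN-γ from real responders time to activate MAIT, γδ and NK cells, which may then outnumber them among cytokine producers. Her CD3 gate removes NK cells, but CD8+ MAIT and γδ cells remain. Both safeguards miss them: they acquire CD69, and they stay quiet in solvent alone.

She should repeat the assay from the spare vials, preferably stopping at about eight hours. If she keeps her schedule, she must add TCRγδ, Vα7.2 and CD161 antibodies and discard γδ cells and Vα7.2+CD161-high cells before drawing the CD8 gate. Neither MAIT marker is sufficient alone. She should then divide IFN-γ+ conventional CD8 cells by all conventional CD8 cells and subtract the solvent value obtained the same way.

The evidence for this effect comes from spike peptides, so its size with pp65 is uncertain. Running several patients at both eight and 24 hours, with and without exclusions, will show how much it matters.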